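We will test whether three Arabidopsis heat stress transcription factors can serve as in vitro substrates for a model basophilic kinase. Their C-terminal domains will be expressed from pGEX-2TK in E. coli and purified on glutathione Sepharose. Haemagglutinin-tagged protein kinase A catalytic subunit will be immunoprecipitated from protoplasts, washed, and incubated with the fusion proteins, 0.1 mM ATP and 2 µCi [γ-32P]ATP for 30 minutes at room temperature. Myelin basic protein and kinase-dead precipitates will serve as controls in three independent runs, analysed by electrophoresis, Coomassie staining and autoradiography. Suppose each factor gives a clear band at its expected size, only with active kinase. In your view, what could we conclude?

The obvious reading is that all three C-terminal domains are substrates for protein kinase A. The bands migrate at the expected sizes, myelin basic protein checks kinase activity, and the kinase-dead precipitates argue against a contaminating kinase.

The vector undermines that reading. pGEX-2TK encodes a protein kinase A recognition sequence, RRASV, between GST and the insert, specifically so that fusion proteins can be radiolabelled with this enzyme. Every construct therefore carries an excellent substrate site, whatever the transcription factor contributes. Each should give a clear band at its own fusion size, only with active kinase, even if the plant sequence is never phosphorylated. Neither control distinguishes these possibilities, and three runs will simply reproduce the ambiguity. Thrombin cleavage would not help, because the kinase site lies downstream of the cleavage site and stays attached to the insert.

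The domains should be recloned into a vector without the site, such as pGEX-4T or pGEX-6P, or the serine in the vector motif should be changed to alanine. The matching GST-only protein should be run alongside them. Labelling that persists could then be assigned to particular residues by mutagenesis or mass spectrometry, which could also locate any phosphates within the existing fusions.

As designed, the experiment shows that the precipitated kinase is active and phosphorylates the fusion proteins. It does not establish that any of the three heat stress factors is itself a substrate.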